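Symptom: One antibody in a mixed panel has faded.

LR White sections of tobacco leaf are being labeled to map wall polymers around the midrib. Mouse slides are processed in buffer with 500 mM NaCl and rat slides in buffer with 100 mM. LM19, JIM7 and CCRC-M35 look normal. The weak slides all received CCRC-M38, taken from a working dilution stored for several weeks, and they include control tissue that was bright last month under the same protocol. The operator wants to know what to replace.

The failing antibody is a mouse CCRC primary in its customary buffer. High salt is a suspect when rat LM or JIM antibodies fade after washes or secondary incubation at 500 mM NaCl, but yours are at 100 mM and working. Leave both buffers alone and troubleshoot the primary as usual. Normal CCRC-M35 labeling shows that the anti-mouse secondary is active. Dilute CCRC-M38 freshly from stock and run it beside the stored dilution on control tissue at one exposure. If the signal returns, discard the old dilution and relabel. Otherwise, try new stock.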